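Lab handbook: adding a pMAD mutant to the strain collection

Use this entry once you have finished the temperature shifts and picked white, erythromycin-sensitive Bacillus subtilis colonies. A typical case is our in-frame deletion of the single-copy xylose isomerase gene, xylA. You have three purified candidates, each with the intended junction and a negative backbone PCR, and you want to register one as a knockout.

1. Mark stocks provisional, because construction can leave a copy of xylA elsewhere, which junction and vector tests miss. How often is unknown.
2. Run PCR with two gene-specific primers wholly within the deleted segment, because these detect it at any location.
3. Include parental DNA to prove the primers work, and water to expose contamination.
4. Amplify an unrelated locus from each preparation, so that blanks are meaningful.
5. Restreak positives and retest fresh DNA, since mixtures also amplify. Discard repeat positives.
6. Register only negatives with valid controls, since a surviving copy could mask the phenotype.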